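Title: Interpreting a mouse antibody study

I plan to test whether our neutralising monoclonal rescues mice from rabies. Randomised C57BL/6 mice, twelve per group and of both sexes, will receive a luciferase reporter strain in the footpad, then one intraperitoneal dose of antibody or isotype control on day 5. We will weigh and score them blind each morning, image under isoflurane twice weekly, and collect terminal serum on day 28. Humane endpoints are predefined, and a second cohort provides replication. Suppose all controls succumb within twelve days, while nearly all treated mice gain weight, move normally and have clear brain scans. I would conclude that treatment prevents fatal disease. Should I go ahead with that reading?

Uniform death among the controls would show that the reporter strain remains lethal, and the isotype comparison makes a nonspecific antibody effect unlikely. Isoflurane exposure is shared between groups, so it cannot plausibly explain the difference. The antibody would clearly be doing something useful.

The harder question is whether the infection has ended by day 28. Mouse IgG has a half-life of roughly a week, so the 23 days after dosing cover only about three half-lives. Around a tenth of the antibody could remain. For illustration, 10 mg/kg might give roughly 100 µg/ml initially and 10 µg/ml at termination, still far above what a potent monoclonal needs for neutralisation. Your antibody may clear faster, but you could well be killing the mice while they are still effectively under treatment.

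That matters because virus can reach the sensory ganglia and spinal cord by day 5. Antibody can restrain spread without eliminating infected neurons, and rabies can emerge after weeks or months. The mice's own immunity may clear those cells, or infection may resume as antibody wanes. Results on such relapse are mixed across laboratories. A second cohort stopped on the same day would not distinguish these outcomes.

Clear scans do not settle it either. Skull, tissue and black fur attenuate light, a small focus can fall below detection, and brain images say little about the cord or ganglia. Normal weight and movement are compatible with silent infection, while neutralising activity in terminal serum could simply be your remaining monoclonal.

I would read the result as protection through day 28, with a real risk that fatal disease has only been delayed. I am confident the design leaves that open, though unsure whether relapse would occur. Before claiming prevention, make two changes. Follow survivors for roughly 90 to 120 days, continuing several weeks after the monoclonal measures below neutralising levels. Then test brain, spinal cord and lumbar dorsal root ganglia for viral RNA and antigen.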